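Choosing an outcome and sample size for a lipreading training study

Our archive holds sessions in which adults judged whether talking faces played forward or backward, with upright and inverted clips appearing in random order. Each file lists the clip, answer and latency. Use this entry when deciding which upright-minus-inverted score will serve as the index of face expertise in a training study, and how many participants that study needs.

1. Do not base recruitment on the archived bias or latency gaps. Intermixing orientations can create both, possibly because upright suggests "forward" and switching takes effort. You could end up powering a study to track a procedural effect.
2. Prefer the sensitivity gap, which should persist when orientations are separated. For each person and orientation, calculate d′ = z(H) − z(F), where z is the inverse cumulative normal and H and F are the shares of forward and backward clips judged "forward".
3. Pilot a blocked version before adopting another outcome. Change orientation only at a break, and split participants equally between orders to balance practice. Match clips, randomize equal numbers of each direction, and collect answers after playback.
4. Consider criterion, c = −[z(H) + z(F)]/2, or log latency only if its gap survives. Because evidence about the design effect is thin, ideally randomize pilot participants between blocked and intermixed sessions of equal length and test the design-by-orientation interaction.
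5. Keep the main study blocked. Calculate its size from the blocked pilot's variability and the smallest worthwhile training effect, since archived estimates may not transfer.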